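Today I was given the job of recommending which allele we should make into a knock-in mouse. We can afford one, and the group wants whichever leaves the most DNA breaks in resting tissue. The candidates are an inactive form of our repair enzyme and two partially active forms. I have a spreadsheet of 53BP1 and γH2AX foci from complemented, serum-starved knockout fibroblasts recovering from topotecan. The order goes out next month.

My temptation is to pick the highest count, but that assumes all three alleles flag their breaks equally well. If one drops both signals while its breaks remain, I would reject our best candidate and spend a year breeding a milder mouse. Two markers from one pathway cannot rule that out.

The month is therefore best spent on neutral comets, and the allele with the fewest foci is the one I can least afford to omit. I will include all three, wild type and empty vector. That last control matters because a dead enzyme might block backup repair and behave differently from a null.

Once I have a dose with measurable, unsaturated tails, I need three independent repeats covering untreated cells, washout and 24 hours, with apoptotic-looking comets set aside. My recommendation goes to the largest 24-hour excess in mean tail moment over vehicle, or I declare a tie.

There is little evidence on how widely foci mislead, so I will stain sister cultures and check any contradiction on prematurely condensed chromosomes before we order.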